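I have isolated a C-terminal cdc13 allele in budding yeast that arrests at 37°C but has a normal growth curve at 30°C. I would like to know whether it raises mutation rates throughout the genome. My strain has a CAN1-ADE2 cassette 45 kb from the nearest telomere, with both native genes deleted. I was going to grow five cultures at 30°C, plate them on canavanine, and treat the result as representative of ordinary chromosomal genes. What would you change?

Your cassette is only 45 kb from an end, within reach of resection even in a capping mutant that grows well. A minority of cells can carry single-stranded tracts longer than 70 kb, so you could mistake a regional effect for a genome-wide one.

The fold increase is roughly 1 + p(h − 1), where p is the fraction of surviving divisions exposing the cassette and h is its relative mutability while exposed. If p were 0.02 and h were 150, the rate would quadruple.

1. Score Ddc1 foci at 30°C in mutant and parent to look for uncapping.
2. Build matched strains with the cassette near 30 kb, near 70 kb and well beyond 90 kb. This matters most. Expect around sevenfold at the outer site, fourfold near 50 kb, twofold near 70 kb and no change at the inner site.
3. Keep stocks at 23°C, grow test cultures at 30°C, and incubate selection plates at 23°C.
4. Use at least twelve cultures per strain, and more for effects of twofold or less. For each, solve μ = f/ln(Nμ), with f the mutant frequency and N the final cell number. Compare median rates with 95% confidence intervals.
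5. Wherever the cassette lies distal to the last essential gene, use low adenine. Count white resistant colonies as mutations and red ones as arm losses.
6. Delete REV3, which should abolish the excess. Also apply about 45 J/m² of ultraviolet light. Expect can1 ade2 double mutants specifically in the cdc13 strain, with changes at pyrimidines of the unresected strand. These are also red, so confirm that they retain the cassette.
7. Inspect the arm for inverted repeats. Copies of about 300 bp can fold back and cause rearrangements even 30 kb apart.

The expected distances rest on one allele and arm, so let your series set the boundary. Only an increase at the deep internal site would support a general mutator effect.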